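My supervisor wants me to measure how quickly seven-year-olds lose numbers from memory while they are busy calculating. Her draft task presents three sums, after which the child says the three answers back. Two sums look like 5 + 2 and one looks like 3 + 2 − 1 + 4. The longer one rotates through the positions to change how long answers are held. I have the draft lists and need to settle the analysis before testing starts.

I should expect the long sum's own answer to be remembered worse, even though its holding time starts only afterwards. With one long sum per list, every extra-delayed answer comes from a short sum, while the comparison answers include the harder kind. Simple averages could even make waiting look beneficial.

I will choose each sum's length by a separate coin toss. My logistic model will include child, session, position as a category, own length and later long-sum count. Own length will absorb the cost, leaving the later count to estimate forgetting.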